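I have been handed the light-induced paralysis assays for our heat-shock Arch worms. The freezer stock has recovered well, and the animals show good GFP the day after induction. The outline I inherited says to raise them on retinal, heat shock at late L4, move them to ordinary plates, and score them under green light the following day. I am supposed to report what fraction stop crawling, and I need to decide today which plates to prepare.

I should start by asking when retinal and Arch will be in the animal together. On this outline, they hardly overlap. Free retinal apparently becomes insufficient about 6 hours after withdrawal, and Arch needs about 12 hours to reach full effect. I was tempted to count on leftovers for a partial response, but I should expect essentially no paralysis. The GFP tells me nothing about this, since it glows without retinal.

So I need recovery plates seeded with bacteria containing 500 µM all-trans-retinal. After 30 minutes at 37°C, I will keep the worms on those at 20°C in the dark and test at 12–24 hours. If I need ordinary plates, I will transfer at 24 hours, because loaded Arch keeps working for at least another day.

The evidence for these times is thin, and the depletion is only inferred from behavior. I will therefore run continuously fed and never-fed groups alongside. If glowing worms ignore the light, I will feed them retinal for 3 hours and see whether the response appears.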